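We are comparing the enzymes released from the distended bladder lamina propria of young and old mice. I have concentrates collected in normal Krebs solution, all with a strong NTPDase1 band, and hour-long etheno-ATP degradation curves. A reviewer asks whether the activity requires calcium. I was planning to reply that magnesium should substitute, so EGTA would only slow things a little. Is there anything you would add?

Measure it before replying, because that band may point you the wrong way. With magnesium retained, EGTA can make this mixture destroy ATP faster while leaving ADP untouched, so ADP mounts up. Not every lab finds this, so check both age groups.

Wash matched portions into 1.2 mM magnesium containing either 1.8 mm calcium or 5 mM EGTA. Incubate each with 2 µM etheno-ATP and, in another tube, 2 µM etheno-ADP, sampling over an hour. The ADP tube shows whether removal has failed. Then give the reviewer one answer for each step.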